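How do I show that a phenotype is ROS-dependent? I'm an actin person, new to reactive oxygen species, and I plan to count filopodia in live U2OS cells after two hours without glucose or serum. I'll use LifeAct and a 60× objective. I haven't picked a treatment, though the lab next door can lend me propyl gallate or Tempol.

"ROS" lumps together precursors and their products. Anything that clears a precursor by turning it into the product will look like a failed inhibitor if the product is what matters.

For your phenotype, what matters is H₂O₂ outside the cell. Propyl gallate at 20 µM pushes starved counts up, probably because its dismutase-like activity makes H₂O₂ from superoxide. Tempol could do likewise. Borrow either as your only test and you risk a false "not ROS".

Get some catalase, which breaks peroxide down to water and oxygen, and starve with and without 60 µg/mL. Then do the reverse, putting 0.2 mM H₂O₂ into complete medium for two hours. You want fewer filopodia in the first test and more in the second. If you also try propyl gallate, include fed and vehicle controls, and check that catalase wipes out the increase in starved cells.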